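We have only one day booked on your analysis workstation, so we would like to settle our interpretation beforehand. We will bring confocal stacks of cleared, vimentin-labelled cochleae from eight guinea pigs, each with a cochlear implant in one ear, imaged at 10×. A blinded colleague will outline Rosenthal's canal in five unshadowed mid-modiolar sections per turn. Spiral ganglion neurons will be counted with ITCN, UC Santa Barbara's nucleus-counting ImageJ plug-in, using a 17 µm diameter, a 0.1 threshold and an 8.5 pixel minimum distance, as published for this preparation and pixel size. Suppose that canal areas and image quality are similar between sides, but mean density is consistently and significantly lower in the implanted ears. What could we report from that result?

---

A lower automated density could reflect fewer neurons, a larger reference area or poorer detection. Similar canal areas exclude the second, since an apparent 20 percent deficit would need a 25 percent larger canal. Unshadowed sections, comparable image quality and blinded outlining likewise leave little room for an optical or observer bias between sides.

Cell size could affect detection, because ITCN uses a fixed diameter and stressed neurons can shrink. Its blob filter is broadly tuned, however. For an ideal disc, shrinking from 17 to 15 µm removes about 22 percent of the area but only around 3 percent of the peak response, so mainly marginal cells would be missed. Smaller cells also intersect fewer planes. With an optical section around 10 µm thick, counts would scale from 27 to 25, or about 7 percent lower. That could colour a very small difference but would hardly create a substantial one.

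Vimentin is not specific to neurons, so glia and fibrous tissue might contribute false detections. Glial nuclei of roughly 5 to 8 µm cover less than a quarter of the target area and match the filter poorly, and the settings were established for this preparation and pixel size. Any extra reactive cells counted on the implanted side would also tend to reduce the deficit.

Statistically, five sections across about four turns give some twenty fields per ear. At a few dozen neurons each, counting noise is around 4 percent, somewhat more if sections share cells. With the animal as the unit, eight pairs reach significance when the mean difference exceeds about 0.84 standard deviations of the paired differences, and consistency across animals argues against an outlier.

The analysis can go ahead as planned. The result would support reporting, with good confidence, lower spiral ganglion neuron density in implanted than in contralateral ears, with the paired difference and its confidence interval. That finding applies to implantation as a whole, including both surgery and the indwelling device.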